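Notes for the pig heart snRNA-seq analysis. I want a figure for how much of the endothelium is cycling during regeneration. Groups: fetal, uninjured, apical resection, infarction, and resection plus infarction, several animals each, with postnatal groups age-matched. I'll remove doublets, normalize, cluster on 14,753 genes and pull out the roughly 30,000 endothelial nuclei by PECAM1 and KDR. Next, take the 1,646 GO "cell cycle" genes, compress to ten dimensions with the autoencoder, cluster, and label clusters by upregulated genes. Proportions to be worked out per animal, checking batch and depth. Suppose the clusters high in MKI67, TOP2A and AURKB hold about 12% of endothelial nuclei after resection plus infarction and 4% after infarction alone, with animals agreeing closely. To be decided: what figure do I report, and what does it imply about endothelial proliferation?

Your number begins with cells in tissue, and the first loss comes at nuclear isolation. Cells between prometaphase and nuclear reassembly have no intact envelope and will mostly disappear. That interval lasts roughly an hour or less, against many hours of MKI67, TOP2A and AURKB expression in intact S and G2 nuclei. It trims both estimates modestly, whereas explaining your contrast would require about a threefold difference in recovery between age-matched groups.

The surviving nuclei then pass through endothelial selection, where cycling immune cells or fibroblasts could enter as doublets. They would have to make up about eight percent of the endothelial pool specifically after the combined injury. After doublet removal and clustering on the broad gene set, that is unlikely, especially with animals agreeing and batch and depth checked.

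At the last step, your labels leave some cycling cells behind. These markers are highest in late S and G2/M, so cycling cells in G1 or early S may fall into other clusters. This affects what you call the figure, since the total fraction in cycle is probably higher. It would overturn the comparison only if the marked phases lasted about three times longer in one group, or if the extra cells routinely failed to divide. Nothing here suggests such an arrest, and although cycling without division is common in pig cardiomyocytes, it is not the usual behaviour of endothelium.

Report that about 12% of endothelial nuclei were in cycling, G2/M-marker-high clusters after resection plus infarction, against 4% after infarction alone, giving the per-animal values and naming the markers. This threefold difference, or eight percentage points, supports greater endothelial proliferation in previously resected hearts at the age sampled. Describe it as a conservative transcriptional index of cycling, since it does not count completed divisions or new vessels.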